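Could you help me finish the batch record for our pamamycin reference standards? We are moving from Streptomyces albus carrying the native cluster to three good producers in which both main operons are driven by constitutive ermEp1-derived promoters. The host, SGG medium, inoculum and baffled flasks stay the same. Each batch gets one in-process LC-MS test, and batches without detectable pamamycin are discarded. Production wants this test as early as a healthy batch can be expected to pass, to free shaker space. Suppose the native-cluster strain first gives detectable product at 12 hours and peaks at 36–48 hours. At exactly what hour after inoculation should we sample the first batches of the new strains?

It is tempting to reason that constitutive promoters remove the wait for cluster activation, so we could test at 12 hours or sooner. But detection also needs enough biomass and acyl-CoA precursors. The native strain already gives product at 12 hours, leaving little regulatory delay to remove, and being a good producer describes final yield without telling us when production starts.

The medium, flasks and host are unchanged, so aeration and LC-MS matrix effects should not shift the timing much by themselves. The product deserves more thought, because pamamycin is a membrane-active antibiotic that can inhibit streptomycetes. Driving both biosynthetic operons constitutively may expose young mycelium before its export and resistance can keep up, while also drawing precursors away from growth. A strain could therefore lag early and still finish with an excellent titer. We have not shown that these strains do, but that risk undermines 12 hours as a safe cutoff.

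The inoculum is likewise the same only by procedure. Constitutive seed cultures may bring more stressed cells and some ready-made pamamycin into the flask. A very early positive could then reflect carryover, while an early negative could reflect a harmless lag. Waiting does not remove carryover, but it lets new synthesis dominate the signal in a healthy batch.

The costs are also unequal. Testing late occupies a shaker for some extra hours, whereas testing early destroys a good batch on its only measurement. Twice the native onset time allows for a substantial lag and still clears failures 12 to 24 hours before the native peak.

Let's write 24 hours after inoculation into the record for all three new strains. We can be moderately confident that healthy batches will pass by then. The hour is a judgment that allows for the risk of a slow start, since their actual onset has not been measured.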